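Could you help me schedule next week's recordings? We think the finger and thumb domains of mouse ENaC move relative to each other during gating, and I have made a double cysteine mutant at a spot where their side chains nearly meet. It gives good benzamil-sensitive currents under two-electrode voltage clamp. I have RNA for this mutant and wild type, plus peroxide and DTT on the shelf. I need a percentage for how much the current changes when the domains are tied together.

Make RNA for both single mutants and get some copper sulfate before you start. With only your present supplies, you could see a convincing drop and still get the percentage wrong. One free engineered cysteine can be enough for peroxide to remove much of the current, and DTT may not bring it back. A wild-type control would leave you attributing that damage to the tie. Dilute copper, applied briefly, can join the pair without that cost.

Use all four constructs in every session.

Begin by looking for bonds that formed unaided. Perfuse 10 mM DTT for two to five minutes. If only the double mutant responds, reduce and wash cells before subsequent oxidant treatments.

Devote the main session to copper, using fresh oocytes and recording wild type first. Measure a baseline, perfuse 1 µM copper sulfate for about 40 seconds, wash, and measure again. Finish with 10 mM DTT for one minute. You want steady controls and a double-mutant change that holds until DTT arrives. These conditions were worked out for a single pair, so they need confirming at yours.

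In the last session, treat new cells with 0.045% peroxide for three minutes, wash for one, and apply DTT for two. Keep the DTT step for the single mutants, because an unrecovered loss beyond wild type's exposes the side reaction.

For each reagent and construct, divide benzamil-sensitive current after treatment by that before to get R. Then calculate:

R_expected = R_single1 × R_single2 / R_wildtype

Percent inhibition = 100 × (1 − R_double / R_expected)

Quote the value from the reagent that affects your controls least. Peroxide is fine if both singles resemble wild type, but a large correction is only approximate and should be compared with copper.

Present the percentage as a whole-cell effect. Avoid claiming that reversal proves copper made a disulfide, because DTT would also remove a bridging copper ion.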